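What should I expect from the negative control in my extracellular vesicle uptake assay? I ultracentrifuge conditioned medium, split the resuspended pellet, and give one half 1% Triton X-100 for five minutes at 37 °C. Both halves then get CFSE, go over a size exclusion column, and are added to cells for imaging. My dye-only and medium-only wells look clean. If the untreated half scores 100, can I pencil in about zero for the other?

**Best answer:** Be ready for something near 100. CFSE reacts with protein amines wherever it finds them, and the column sorts only by size. Vesicles that survive, aggregates that came down in the spin, and clumps formed after lysis could all reach your cells and look like vesicle puncta. Your clean wells cannot rule out any of these.

You need to show that the treatment actually got rid of the labeled particles.

1. Estimate detergent molecules per lipid as 10^11 × microliters of 1% Triton ÷ particle count, assuming 100 nm vesicles. A value of two or three may be marginal, so try more volume and more time.
2. Examine what comes off the column in both arms, using particle counts, fluorescence, and electron microscopy. This matters most. Bilayers in the treated arm mean lysis was incomplete. Fluorescent particles lacking bilayers point toward aggregates, which would justify a density gradient.
3. Keep your dye-only and identically processed unconditioned-medium wells, and add buffer wells for autofluorescence.
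4. Start with equal material and dose equal eluate volumes. Matching particle numbers afterward would cancel the loss you want to see. Use a dilution series to confirm that a large drop is detectable.
5. Set a threshold from the blanks, exclude large autofluorescent debris, and measure the area above it. Report 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across independent preparations.

A small value supports a detergent-sensitive source. A large one neither demonstrates nor disproves vesicle uptake, so call it cell-associated CFSE-labeled material for now. A nonsignificant difference can also hide a partial drop.

The direct evidence is narrow, coming from one tumor vesicle source in a variable assay, and these checks are precautions rather than proven cures. Cleaner preparations, harsher lysis, or adding detergent after the dye may behave differently.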